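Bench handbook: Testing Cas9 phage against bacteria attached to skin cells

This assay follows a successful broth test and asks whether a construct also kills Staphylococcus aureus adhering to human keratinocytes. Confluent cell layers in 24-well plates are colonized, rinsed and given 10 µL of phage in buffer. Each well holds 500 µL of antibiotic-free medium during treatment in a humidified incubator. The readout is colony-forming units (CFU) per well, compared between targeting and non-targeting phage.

Use the ordinary buffer stock for this assay. A hydrogel vehicle is called for when a small dose sits on air-exposed skin, where it can dry in about 15 minutes and probably halt Cas9 and guide production. Here the dose enters half a milliliter of medium, so the bacteria remain wet for the whole treatment.

1. Confirm that the construct kills in the cell culture medium. Adsorption and bacterial growth can differ from those in broth.
2. Harvest spare colonized wells immediately before dosing, and use counts from a pilot to plan the dose. Rinsing removes part of the inoculum, so the spare wells establish how many bacteria were actually treated.
3. Multiply the expected CFU by the desired multiplicity of infection, then divide by the dose volume to obtain the stock titer. For 10⁵ CFU at a multiplicity of 100, add 10 µL at 10⁹ particles/mL.
4. Set up targeting phage, equally concentrated non-targeting phage and buffer alone. The non-targeting wells account for effects of the phage itself, while buffer wells show untreated growth.
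5. Rock the plate gently after dosing so that particles reach the entire cell layer.
6. Incubate for at least the broth killing time, because expression and killing continue well after adsorption. Inspect the keratinocytes before harvest, since a detached layer no longer represents adherent colonization.
7. Collect both the medium and the cell layer. Otherwise, bacteria that merely detached could be scored as dead.
8. Pellet and wash the bacteria, disperse them, and plate dilutions promptly. Washing limits further infection by free phage during plating.
9. Subtract mean log₁₀ CFU in targeting wells from that in non-targeting wells. Repeat on separate days to capture variation between cultures.

If killing is weak, check the titer, the achieved multiplicity and the guide's match to the strain. Results from this assay apply to submerged cells, and performance on exposed skin needs its own test.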